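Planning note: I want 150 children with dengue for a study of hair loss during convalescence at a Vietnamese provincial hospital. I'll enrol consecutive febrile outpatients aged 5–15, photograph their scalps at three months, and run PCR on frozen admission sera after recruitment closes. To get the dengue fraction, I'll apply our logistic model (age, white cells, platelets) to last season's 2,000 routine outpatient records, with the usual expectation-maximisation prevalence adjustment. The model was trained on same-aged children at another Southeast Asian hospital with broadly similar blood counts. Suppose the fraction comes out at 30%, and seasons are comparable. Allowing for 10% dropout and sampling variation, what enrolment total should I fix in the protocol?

We start with the arithmetic. At 30% dengue and 90% retention, each enrolment yields 0.27 evaluable cases, so 556 children give 150 on average. Around 620 give 167, with a standard deviation of 11, which reaches the target about 95% of the time. Sampling error from 2,000 records adds perhaps a couple of percentage points to the uncertainty in the fraction, and seasons are stipulated to be comparable.

Now we ask what the 30% rests on. The adjustment assumes that only prevalence changes between hospitals, so that dengue and non-dengue children each have the same predictor distributions at both sites. Matching ages helps, but broadly similar overall blood counts cannot establish that. Platelets and white cells change substantially with day of illness, and the other fevers may be mostly bacterial at one hospital and mostly leucopenic viral infections at the other. The algorithm would read those extra low counts as extra dengue.

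We can size this roughly. Suppose the model's average score is 0.60 in dengue and 0.25 in other fevers, a gap of 0.35. If our non-dengue children score just 0.05 higher and make up 80% of patients, the overall mean rises by 0.04, which mimics about 11 extra points of prevalence. These figures are illustrative, but they show how a modest mismatch could turn a true 20% into an apparent 30%. At 20%, our 620 children yield only about 112 evaluable cases, and we would need over 900. More unlabelled records would not reduce this bias, and with PCR deferred we would discover it after recruitment had closed.

The risk of a substantial shortfall is too large to fix a total from this estimate. The sera are being tested anyway, so we should run PCR in batches during recruitment and write the protocol to stop at 175 confirmed cases, which leaves about 158 after dropout and very probably at least 150. Roughly 600 enrolments is then only a provisional budget, to be revised from the early PCR results.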